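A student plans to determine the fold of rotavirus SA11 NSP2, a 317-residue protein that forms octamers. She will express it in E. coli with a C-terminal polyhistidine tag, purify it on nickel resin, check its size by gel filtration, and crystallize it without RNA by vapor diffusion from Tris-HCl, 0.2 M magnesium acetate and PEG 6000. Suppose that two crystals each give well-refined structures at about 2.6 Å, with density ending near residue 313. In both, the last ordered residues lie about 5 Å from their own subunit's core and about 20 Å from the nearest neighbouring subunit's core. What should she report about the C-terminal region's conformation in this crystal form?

I'll follow the C terminus from expression to the model. It is made with a tag attached, and nickel capture favours molecules that retain that end. Gel filtration checks assembly, and crystallization then selects conformations that pack. Density reaching residue 313 shows that nearly the whole native chain is present, with the last four residues and the tag probably disordered.

Could the tag dictate the position? It might tip the balance for a mobile tail, as could packing or the precipitant. But there is no ordered tag visibly holding it in place, and a disordered extension is unlikely to remodel the core. Even a shifted equilibrium would not alter what these crystals contain.

Could I be assigning a neighbour's swapped tail to the wrong subunit? That would require a missing or mistraced connecting segment. At 2.6 Å, the backbone should be traceable, and nothing in these two well-refined structures suggests a break. An omit map across the linker would confirm it. The contrast between 5 and 20 Å far exceeds coordinate error.

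She should report a closed, unswapped C-terminal region, folded back against its own subunit in both crystals and ordered to about residue 313. She should specify the tagged, RNA-free construct and crystallization conditions, without claiming that this is the only conformation available in solution.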